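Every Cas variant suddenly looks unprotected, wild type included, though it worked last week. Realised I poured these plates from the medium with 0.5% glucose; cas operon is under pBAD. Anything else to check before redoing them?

The glucose is almost certainly the cause. At 0.5% it represses pBAD strongly even with arabinose present, which explains why wild type failed along with everything else. Repour without glucose, using last week's L-arabinose concentration (0.2% is typical) and the usual antibiotics.

Check that the top agar and outgrowth medium didn't come from the same glucose batch, and that arabinose actually went in. Glucose in the overnight culture is fine, but wash the cells or dilute them 1:100 into glucose-free medium. Then induce as you did last week, or for one to two hours before the challenge, so the Cas proteins are already there.

There's no need to hold up the repeat for further tests. Just include wild type and the empty vector, with and without arabinose. Protection returning in induced wild type settles it. If it doesn't return, make fresh arabinose, restreak from the frozen stock and confirm that you used the same phage or target stock.

Don't score any variants from this batch, and label the leftover plates, which are still useful for keeping the constructs repressed.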